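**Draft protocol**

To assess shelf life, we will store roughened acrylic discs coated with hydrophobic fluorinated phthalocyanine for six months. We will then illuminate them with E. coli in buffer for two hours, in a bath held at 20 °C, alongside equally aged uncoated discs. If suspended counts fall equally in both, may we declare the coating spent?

**Comments**

Lamp heating is the obvious worry, but the bath deals with it.

My concern is that "no activity" is defined by a single comparator, which will conceal any effect that it imitates. In one conditional knockout mouse line, the inserted DNA silences the gene even in controls, so deletion appears harmless.

Uncoated discs can deplete the suspension themselves, probably by adhesion, so a tie could condemn a working coating. The fluorinated layer can virtually remove that depletion, and subtracting it then understates killing. Evidence is thin, and aged surfaces may differ.

1. Run aged coated and uncoated discs, lit and dark, in triplicate.
2. Calculate log10(initial count / final count) for each.
3. Subtract dark from lit for each surface, then uncoated from coated.
4. Declare the coating spent only if this estimate excludes useful killing.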